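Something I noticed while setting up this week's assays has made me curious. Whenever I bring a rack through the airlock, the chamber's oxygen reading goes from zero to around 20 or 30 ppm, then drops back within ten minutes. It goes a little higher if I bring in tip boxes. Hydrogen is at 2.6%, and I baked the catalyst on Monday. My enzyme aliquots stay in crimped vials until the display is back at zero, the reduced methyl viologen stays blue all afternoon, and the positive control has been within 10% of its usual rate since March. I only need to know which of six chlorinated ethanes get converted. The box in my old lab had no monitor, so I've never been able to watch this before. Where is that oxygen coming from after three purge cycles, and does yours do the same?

It's mostly the last trace of air left in the airlock, plus a little carried in by your plastics. I don't have a chamber of my own, but a blip of 20 or 30 ppm that clears in ten minutes is entirely normal, and your old box almost certainly did it too.

Each purge only dilutes the air. A typical cycle pulls about 20 inches of mercury, leaving a third of the gas behind, so three cycles take 21% oxygen down to roughly 0.8%. Deeper vacuums leave much less. When you open the inner door, some of that gas mixes into a far larger volume, and the sensor sees it until the palladium catalyst combines it with hydrogen to make water. Tip boxes add more because they hold pockets of air that exchange slowly, and the plastic itself releases dissolved oxygen over hours.

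Nothing here needs fixing. Your hydrogen level is fine, the quick recovery shows that the catalyst is working, and your enzyme is sealed during the spike. The blue viologen and steady positive control are the best evidence, because they report on conditions in the assay itself. If it's convenient, bring tips in a day ahead so they can outgas. Should recovery ever start taking much longer, check the hydrogen and rebake the catalyst, but for now, go ahead and run your six chlorinated ethanes as planned.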